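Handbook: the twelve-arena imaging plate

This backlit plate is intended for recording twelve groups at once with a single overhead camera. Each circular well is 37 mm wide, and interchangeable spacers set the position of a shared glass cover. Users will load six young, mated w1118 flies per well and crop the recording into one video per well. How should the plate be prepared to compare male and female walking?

1. Fit the spacer that leaves 3 mm inside every well. At 2 mm, flies walk less straight and move for longer in the centre. The overall locomotor change, scaled to normal variation, is about half as large again in females, so sharing a cover does not protect the comparison.
2. Give each well one sex, genotype and treatment. Confused identities then stay within an experimental group.
3. Mark a boundary 3 mm in from each wall and export edge and centre results separately. A whole-well figure can bury changes in how long males move centrally and how they space themselves.
4. Average each metric across a well's flies, and enter each cropped video as one observation, noting its plate run. These means are largely insensitive to swaps, though they provide no individual histories.
5. Inspect sample encounters by eye if you report who meets whom, because those measures depend on identity.
6. Leave the spacer in place when the tracker reports swaps. Even 2.5 mm has not been shown to be harmless, so stay at 3 mm and use the well means.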